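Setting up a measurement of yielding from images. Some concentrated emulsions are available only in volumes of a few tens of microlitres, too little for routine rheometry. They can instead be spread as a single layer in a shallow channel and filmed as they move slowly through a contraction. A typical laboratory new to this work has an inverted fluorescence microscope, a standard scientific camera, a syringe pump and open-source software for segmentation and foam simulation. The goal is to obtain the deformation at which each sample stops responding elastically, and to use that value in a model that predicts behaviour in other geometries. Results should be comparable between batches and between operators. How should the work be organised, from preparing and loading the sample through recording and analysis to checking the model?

I would measure droplet deformation and neighbour exchanges together, defining yield as the deformation at which further strain produces rearrangements instead of more stretching.

- Prepare droplets with a fixed formulation and enough size variation to prevent crystallisation. Fluorescein in the water outlines oil droplets well.
- Use a hydrophilic channel slightly shallower than one droplet, narrowing from about 30 diameters to 10. Load 5 to 10 µL directly into the inlet and push with continuous phase from a glass syringe.
- Record a scale bar and the resting packing, then start near 0.2 diameters per second and 20 frames per second, with at least 30 pixels across each droplet. Halve the flow to check rate independence.
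- Segment with Fiji or Cellpose, track with trackpy, and calculate elastic strain from the texture tensor of links between neighbouring centres. Plot it against accumulated strain and take the plateau as the yield strain.
- Put that value into an elastoplastic model, then predict velocities, deformation and rearrangement locations around an obstacle without refitting. Surface Evolver provides a useful quasistatic comparison.
- Calibrate the simulation's cutoff length for neighbour exchanges against your movies and yield strain. The usual rule waits until the water pockets at a contact's ends touch. In very dense layers, contacts may collapse while their flat part is still about one pocket wide, so that rule can predict yielding too late.

For comparability, freeze the analysis settings, run three independent loadings per batch, and have each operator measure a shared reference emulsion. Always report packing fraction, which strongly affects yielding, and keep the ratio of depth to diameter fixed, since the result describes a confined monolayer.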